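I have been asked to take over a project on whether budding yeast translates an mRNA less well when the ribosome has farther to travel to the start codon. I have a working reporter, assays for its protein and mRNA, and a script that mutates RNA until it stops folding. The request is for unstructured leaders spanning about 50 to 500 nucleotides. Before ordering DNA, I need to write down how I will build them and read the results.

I could run the script once and chop up its answer, but avoiding pairs skews composition and can enrich short cytosine-rich motifs that repress initiation. Longer leaders would hold more copies, making length look several times more costly than it is. Chopping from the cap end could alter recruitment too. My first two steps therefore matter most.

First, I will fix the start codon context and the first 45 or so nucleotides, about what the initiation complex covers, and add length between them.

Second, I will ban known repressive motifs and upstream start codons everywhere, including fixed ends and junctions. Without a motif list, I can forbid adjacent cytosines, an untested shortcut that removes the implicated motifs.

Third, I will evolve the longest leader by mutation and selection, penalizing pairing and rewarding varied short subsequences, until it is almost entirely unpaired. Pairing probabilities must come from a partition function over the whole mRNA, and every shortened version needs rechecking.

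Fourth, I will tabulate composition and motif counts against length. An expected count is roughly length times the product of the motif's base frequencies, so even steady composition allows accumulation. I will include adenine-rich tracts, whose mild enhancement could hide a cost.

Fifth, I will independently design another leader at one length, with identity to the first resembling that between shuffled copies. Matching expression would argue against quirks, though not against biases in my rules.

Sixth, one control gets a stable 20-base-pair hairpin far from the cap, which should cut output roughly tenfold or more if initiation requires scanning.

Then I will confirm transcript starts and plot protein per mRNA. I expect about a twofold decline, though that benchmark rests on one reporter in normal growth. A much steeper fall, plateau or rebound means searching the added segments for motifs and redesigning suspects at constant length. A shallow curve would suggest scanning is not limiting, without distinguishing diffusion from a motor.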